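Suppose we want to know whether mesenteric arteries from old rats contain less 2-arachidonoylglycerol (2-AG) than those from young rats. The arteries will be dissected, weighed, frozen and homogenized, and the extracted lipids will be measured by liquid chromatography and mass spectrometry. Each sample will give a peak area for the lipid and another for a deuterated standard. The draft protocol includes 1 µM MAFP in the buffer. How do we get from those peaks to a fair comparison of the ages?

The usual approach is to suppress lipases with micromolar inhibitor, and its flaw appears when the readout is arterial tone. In phenylephrine-contracted rat mesenteric arteries, MAFP above 30 nM may cause relaxation by itself, which is why tension experiments start at 30 nM with an inhibitor-only control. To see whether that matters here, consider what produces our signal.

Let A be the amount of 2-AG in the tissue. If hydrolysis is roughly first order with rate constant k, the amount left after handling time t is A × exp(−kt). Extraction recovers a fraction r, and the instrument gives a response s per unit amount, so the lipid peak is s × r × A × exp(−kt).

An amount S of deuterated standard, added with the extraction solvent, gives a peak of s × r × S, once any difference in response has been calibrated. The ratio of the peaks is therefore R = (A/S) × exp(−kt).

Recovery and instrument response cancel, but hydrolysis does not. If k differs with age, equal starting amounts will look unequal, so we need kt close to zero. Tension appears nowhere in the expression. These arteries are homogenized and have no tone to lose, so micromolar MAFP is appropriate.

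1. Prepare ice-cold buffer containing 1 µM MAFP, to keep k small.

2. Homogenize each weighed, frozen sample directly in it, keeping handling short and equal, and alternating between the age groups.

3. Add a known amount of standard with the extraction solvent, and extract promptly.

4. Measure the peak ratio, including the 1-AG that forms from 2-AG during handling, and treat the standard's peaks in the same way.

5. Convert the ratio to an amount with a calibration curve, and divide by tissue mass.

Keep the MAFP at 1 µM as drafted, and compare the ages using one value per rat.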